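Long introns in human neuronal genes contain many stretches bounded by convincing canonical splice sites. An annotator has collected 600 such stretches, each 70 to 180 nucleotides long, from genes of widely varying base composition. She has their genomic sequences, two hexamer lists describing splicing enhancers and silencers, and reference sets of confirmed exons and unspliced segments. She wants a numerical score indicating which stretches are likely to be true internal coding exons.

Begin with where motif matches come from. Hexamers occur throughout a gene at rates that depend on regional composition. A pseudo-exon is essentially a piece of intron between chance splice signals, so its coverage should resemble the local background. A true exon tends to carry more enhancers and fewer silencers, while its flanks lean the opposite way. Internal coverage alone thus mixes background with signal and discards the evidence in the flanks. The informative quantity is the difference between a stretch and its own surroundings.

Both terms must exclude splice signals, which have their own composition. On the sense strand, remove the stretch's first and last 3 nucleotides. Omit the 20 intronic nucleotides preceding it and the 6 following it, and use the next 100 in each direction. Introns shorter than 126 nucleotides, like exons shorter than 46, should be flagged as beyond the established range.

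Joining these segments would create false matches, so scan them separately. Repetitive runs produce overlapping hits, so count each covered position once. For each list, let De be the fraction covered in the stretch and Di the fraction covered in the 200 flanking positions.

Subtraction removes the shared background, and dividing by the larger density puts motif-rich and motif-poor regions on one scale:

R = (De − Di) / max(De, Di).

Define R as zero when both densities vanish. It then runs from −1 to 1, with pseudo-exons centered near zero. Established exons lie around +0.25 for enhancers and −0.4 for silencers. Expect a clear improvement over internal density for silencers and a small one for enhancers.

The annotator should cross-validate thresholds on her reference sets, beginning near +0.14 and −0.22. Performance may look optimistic because motif lists derive partly from known exons.

The argument fails for antisense Alus, which are silencer-poor insertions whether spliced or not and must be compared with Alu pseudo-exons. It also weakens for young or rarely included exons, so a small R does not exclude splicing.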